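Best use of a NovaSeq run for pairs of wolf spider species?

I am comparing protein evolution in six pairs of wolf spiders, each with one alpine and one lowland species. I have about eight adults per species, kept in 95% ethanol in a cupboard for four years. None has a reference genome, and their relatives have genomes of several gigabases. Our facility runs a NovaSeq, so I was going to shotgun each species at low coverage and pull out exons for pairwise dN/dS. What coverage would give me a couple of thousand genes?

I would spend that run on cDNA. Shotgun reads from such genomes are mostly noncoding, and your genes would end up scattered across contigs. Spiders shelved for years in 95% ethanol can still contain enough RNA for BUSCO recovery near 90% and a few thousand shared single-copy genes. Assembly only needs fragments that overlap, whichever Illumina machine reads them.

Set aside vouchers and pilot a few animals, including your oldest. Blot each dry, powder the whole body over liquid nitrogen, and extract with 900 µl of TRIzol plus 8 µl of glycogen, scaling up for big adults. Choose extracts by their full Bioanalyzer Pico trace, since a natural 28S break can distort integrity scores. Amplify cDNA with a low-input kit, make Nextera XT libraries, select 500–700 bp, and request 250 bp paired ends.

Assemble with Trinity, collapse with CD-HIT at 90%, remove prey and microbial transcripts, and call coding regions and orthologs. Check complete and fragmented BUSCOs separately before committing the rest. The failure rate is unknown, so keep spares and reserve DNA sequencing for repeated failures.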